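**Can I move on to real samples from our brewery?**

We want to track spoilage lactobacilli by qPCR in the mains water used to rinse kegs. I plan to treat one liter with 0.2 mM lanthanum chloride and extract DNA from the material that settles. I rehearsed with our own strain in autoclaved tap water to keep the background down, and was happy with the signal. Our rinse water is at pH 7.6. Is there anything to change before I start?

Good capture in autoclaved tap water does not guarantee any enrichment in water that has never been autoclaved. With your present plan, you could pour away most of the lactobacilli and conclude that the line is clean.

Stir in sodium bicarbonate to 20 mM (1.68 g per liter) first, then add your lanthanum. Mix for 20 minutes, allow an hour for settling, take off the top 90% and resuspend the rest evenly. Low alkalinity is the likely but unconfirmed problem. Your pH offers no reassurance, and tuning it within 7 to 9 is no substitute. Don't assume a pinch will do either, because doses below 10 mM are untested.

I can't promise a figure for lactobacilli, since some species remain less than half captured even with bicarbonate. Spike actual rinse water at 10⁶-10⁷ CFU per liter and try 0, 10 and 20 mM in replicate. Assay both layers and calculate what percentage of all target copies is in the bottom one. Above 60% is useful, whereas about 10% is simply what that volume held anyway.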